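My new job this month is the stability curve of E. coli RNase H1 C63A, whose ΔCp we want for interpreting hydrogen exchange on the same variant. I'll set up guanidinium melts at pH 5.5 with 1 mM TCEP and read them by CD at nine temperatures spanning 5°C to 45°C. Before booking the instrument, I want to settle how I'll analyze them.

Is there any reason to hold back the coldest melts? With wild type there would be: its apparent ΔG stalls below 15°C, and fitting those values shrinks ΔCp. But that takes a cysteine at position 63, and mine has alanine there. Nor am I using this variant to stand in for wild type.

So the standard treatment applies, and the downturn at the cold end will help pin down the curvature. I'll extract two-state ΔG values, put all nine into one Gibbs-Helmholtz fit, glance over the residuals, and report that ΔCp with its error.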